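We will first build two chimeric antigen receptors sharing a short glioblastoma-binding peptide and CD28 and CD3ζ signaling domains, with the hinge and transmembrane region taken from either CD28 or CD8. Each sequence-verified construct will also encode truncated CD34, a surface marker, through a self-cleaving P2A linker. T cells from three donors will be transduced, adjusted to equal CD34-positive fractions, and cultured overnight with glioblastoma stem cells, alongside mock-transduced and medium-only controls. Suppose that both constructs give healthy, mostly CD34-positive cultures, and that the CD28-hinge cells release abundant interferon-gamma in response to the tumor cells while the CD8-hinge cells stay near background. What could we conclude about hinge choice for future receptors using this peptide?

A silent CD8-hinge culture could simply reflect poor transduction or unhealthy cells, but matched CD34 fractions, good viability and three donors make that unlikely. The CD28-hinge response could in principle come from tonic signaling or from donor T cells recognizing foreign tumor cells. Tonic release would appear in medium alone, though, and alloreactivity would appear in mock-transduced cultures, so with those controls quiet we can accept that this receptor works.

The harder question is what CD34 tells us about the other receptor. P2A separates the two proteins during translation, after which each folds, travels and is degraded independently. Surface CD34 therefore shows that the message was translated, while the receptor itself could be stuck in the endoplasmic reticulum or rapidly destroyed. Sequence verification cannot exclude this. Since hinge and transmembrane regions influence folding, pairing and export, our swap is just the kind of change that might alter surface display. A receptor that never arrives would give healthy, CD34-positive, unresponsive cells, exactly as would one that arrives but holds the peptide badly.

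Those explanations lead to different designs. A display failure might be peculiar to this construct and disappear with a small junction change, whereas a well-displayed but inactive receptor would point toward reach, flexibility or signaling. Even then, we changed the hinge and transmembrane region together. The CD28 transmembrane segment can pair with native CD28 and may lower the activation threshold, so the hinge need not be responsible.

We could confidently take the CD28 construct forward, but we could not conclude that this peptide needs a CD28 hinge. Failed surface expression is a substantial risk, although these data cannot say whether it occurred. Before drawing a design rule, we should stain intact cells for the receptor itself, using a reagent against the shared peptide or an identical extracellular tag. Only comparable display would support a functional advantage, and that advantage would belong to the hinge and transmembrane region as a unit.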